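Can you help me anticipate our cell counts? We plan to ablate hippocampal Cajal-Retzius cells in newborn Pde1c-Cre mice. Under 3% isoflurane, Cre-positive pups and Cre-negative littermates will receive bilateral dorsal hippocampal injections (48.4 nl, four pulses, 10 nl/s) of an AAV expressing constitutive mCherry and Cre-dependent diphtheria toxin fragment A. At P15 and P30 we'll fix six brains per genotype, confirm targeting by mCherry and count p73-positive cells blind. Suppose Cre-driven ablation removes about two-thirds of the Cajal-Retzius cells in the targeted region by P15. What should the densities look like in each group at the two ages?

A Cajal-Retzius cell near the hippocampal fissure experiences a few minutes of anaesthesia, a brief pressure pulse and then viral uptake. Over the following days it makes mCherry. If it carries Cre, it also switches on the toxin fragment, stops making protein and dies, with time to be cleared before P15. Its neighbours are spared because fragment A cannot readily enter cells alone.

The injection could kill some cells regardless of Cre, through needle damage, viral load or leaky expression. However, the volume is small, mechanical injury should stay near the track, and expression without Cre should be low. Both genotypes receive the same injection, so even a 10% background loss would give 90 versus 30 and preserve the ratio. Obscuring the difference would require most control cells to die, which is unlikely here.

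A surviving cell still faces normal developmental death. Hippocampal Cajal-Retzius cells persist longer than neocortical ones, but many disappear between P15 and P30, while tissue growth spreads out the rest. Survivors retain p73 and remain countable, so falling control density would not itself indicate viral toxicity.

With control density at P15 set to 100, Cre-positive density should be about 33. By P30 both should be lower: as a rough illustration, 50 to 60 in controls and 15 to 20 after ablation. These cells are not replaced, so the ablated group should remain near one-third of its age-matched controls, assuming similar natural loss, while the absolute gap narrows.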